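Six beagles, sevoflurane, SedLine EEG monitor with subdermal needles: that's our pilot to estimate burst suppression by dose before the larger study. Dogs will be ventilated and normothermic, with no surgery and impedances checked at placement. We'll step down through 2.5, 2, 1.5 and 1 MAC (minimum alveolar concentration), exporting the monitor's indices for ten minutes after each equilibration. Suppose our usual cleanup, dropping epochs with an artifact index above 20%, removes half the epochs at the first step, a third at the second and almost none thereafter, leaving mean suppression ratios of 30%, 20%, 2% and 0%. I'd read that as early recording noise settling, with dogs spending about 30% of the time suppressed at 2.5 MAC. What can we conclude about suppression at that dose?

If this were recording noise settling, we'd see heavy rejection early and little later, which fits. But you're stepping down, so early also means deep. Could the anaesthetic produce the same pattern?

Movement and muscle activity should be lowest at 2.5 MAC, and there's no cautery. The needles could be settling, which an impedance check at placement wouldn't exclude, though that would have to persist through two equilibrations and recordings. And look at how rejection tracks suppression: half with 30%, a third with 20%, and almost none once suppression disappears.

The monitor's algorithm was built for human EEG. It could plausibly treat a dog's nearly flat trace, or the abrupt bursts interrupting it, as artifact. ECG contamination also stands out more against a flat background. Either way, your cleanup would be selecting epochs by the very state you're measuring, and the exported indices can't distinguish that from settling.

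How much could it matter? If the retained half really averages 30%, the missing half could put the overall figure anywhere from 15% to 65%. Discarding flat stretches would make your estimate too low, while discarding bursts would make it too high. Even that range assumes the monitor scores the retained epochs correctly, and its suppression ratio is a rolling value that may carry over effects from rejected stretches.

So those results would suggest substantial suppression at 2.5 MAC, but they wouldn't establish 30%, or that the rejected epochs were noise. I'd save the raw EEG and estimate suppression directly from each full ten-minute trace, scored blind to dose and including the flagged epochs unless they are truly unreadable. That's the figure to take into the larger study.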